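In zebrafish at 28 hours post-fertilisation (hpf), the habenular progenitor marker cxcr4b labels a patch on each side of the epithalamic midline, even in smoothened (smo) mutants, which have defective Hedgehog signalling. These patches could pass for paired habenulae and make a mutant look normal. Yet smo loss leaves nearly all embryos without habenular cxcr4b at 36 hpf. At 28 hpf, recognisably habenular signal is still absent or limited to a few left-sided cells, even in wild types.

**What are the early patches?**

They are probably projection neurons of the pineal, which lies between the habenulae. Their position fits, and pineal neurons can form without receiving Hedgehog signals, whereas habenular neurons cannot. Less likely, the patches also include habenular precursors that need Hedgehog to persist. Later scoring detects the defect either way.

**How should I score embryos?**

Score the lateral, habenular cxcr4b domains at 36 hpf, separately from the pineal. Ordinary single-probe in situ hybridisation is adequate. Confirm at 48 hpf with brn3a, which marks habenular neurons. Include stage-matched siblings, because delay can mimic loss. Use eye cxcr4b and tectal brn3a as staining controls, allowing for weaker signal in mutants.

This schedule clearly separates affected embryos from controls, although the recommendation does not rest on a side-by-side comparison with early scoring.

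**What if I already scored at 28 hpf?**

Repeat the stain at 36 hpf. Stage-matched controls must show habenular signal, and test embryos must show eye signal. If the early patches looked normal but habenular signal is now reduced or absent, early scoring missed a defect, so confirm it with brn3a. If signal is normal, still check brn3a before concluding that habenular neurons form. This check cannot identify the patches or distinguish progenitors that never formed from those that were lost.

**How widely does this apply?**

The early patches persist in smo b641, while the later loss is established in smo hi229, so linking them is an inference across alleles. Do not assume that early scoring is safe in other backgrounds. Later scoring also detects habenular loss when cyclopamine blocks Hedgehog signalling from 16 hpf. Loss can be partial with later treatment or in shha mutants, so score reductions too.

**When is 28 hpf the right stage?**

Use it to study the left-first onset of habenular neurogenesis. To decide whether a mutation or treatment disrupts habenular development, score cxcr4b at 36 hpf and confirm with brn3a at 48 hpf.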